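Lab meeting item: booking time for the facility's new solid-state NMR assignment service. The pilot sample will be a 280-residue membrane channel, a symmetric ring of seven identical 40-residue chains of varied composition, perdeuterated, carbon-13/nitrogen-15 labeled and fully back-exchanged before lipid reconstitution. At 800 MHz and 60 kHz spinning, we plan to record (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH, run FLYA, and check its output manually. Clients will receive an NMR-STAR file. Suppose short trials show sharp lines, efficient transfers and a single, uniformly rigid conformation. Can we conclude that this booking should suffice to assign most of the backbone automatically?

FLYA will see amide-detected peaks and link them through matching carbon shifts, so what matters is how many distinct signals there are and whether any are missing or misleading. Although the channel has 280 residues, seven identical chains in a symmetric ring give just one set of about 40 spin systems. That is a small assignment problem, with all seven copies contributing to each peak.

Inequivalent subunits or a second state could multiply the peaks, but the trials show a single conformation with sharp lines. Missing peaks would be my next concern, because a perdeuterated membrane protein can retain deuterons at buried amides, leaving its core invisible while the rest looks excellent. This sample was fully back-exchanged before reconstitution, which disposes of that. Motion could also erase signals from cross-polarization experiments, but the chain is uniformly rigid.

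Could overlap produce convincing but wrong links? Helical membrane segments often have poor dispersion, especially in repetitive sequences. Here the composition is varied, and the six spectra form three pairs that connect neighbors through CA, CO and CB. Among 40 residues with sharp lines, coincidences in all three shifts should be rare, and CB also helps identify residue type. Contacts between chains should not masquerade as sequential links, since these transfers are dominated by directly bonded nuclei.

The longest CB experiment will be the least sensitive and will take the most time. Still, deuteration at 60 kHz and 800 MHz suits this suite, and efficient transfers in the trials give me no reason to expect unusual signal averaging. Any prolines and the N terminus may leave small gaps, and manual checking is already planned for isolated errors.

I see little risk of this booking failing to assign most of the pilot's backbone automatically, so I'll go ahead with it as planned.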